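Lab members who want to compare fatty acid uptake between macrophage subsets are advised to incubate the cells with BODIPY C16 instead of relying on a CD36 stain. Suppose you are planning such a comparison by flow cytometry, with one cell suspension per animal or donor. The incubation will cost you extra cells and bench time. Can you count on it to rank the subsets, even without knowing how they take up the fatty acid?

Yes. The assay ranks subsets by how much fluorescent fatty acid they accumulate ex vivo, whichever route it enters by. Surface CD36 can give the opposite order. In naive mouse peritoneum, F4/80-high residents are brighter for CD36, although MHCII+CD206+ macrophages take up more dye. Showing that CD36 is responsible for any uptake is a separate job that requires blockade or deletion.

1. Prepare two aliquots of one million cells per sample and wash them in pre-warmed RPMI, so that they begin the incubation warm.
2. Resuspend one in 200 µl RPMI containing 0.5 mM BSA and 5 µM BODIPY C16. Treat the other identically but omit the BODIPY, because subsets differ in background fluorescence. If you also want mitochondrial potential and mass, add 5 nM TMRM and 20 nM MitoTracker Deep Red to both.
3. Incubate for 20 minutes at 37 °C. Keep the timing equal, because the signal depends on how long the cells have to accumulate dye.
4. Wash twice in cold PBS with 2% FBS and 2 mM BSA to slow further uptake and remove free dye.
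5. Stain for viability and subset markers, including F4/80, MHCII and CD206 for mouse peritoneum. Acquire immediately, so that the signal has little time to change.
6. Subtract each subset's own background and compare the subsets as pairs within each animal or donor. Pairing keeps variation between samples out of the ranking.
7. For naive mouse peritoneum, report that ranking with no preliminary comparison, since the reversal is already known.
8. If you hope to use CD36 alone in another tissue, during infection, or in cultured or human cells, first divide a few samples between this assay and a cold CD36 stain. Where the rankings match, use CD36 as a rough guide for those subsets and conditions. Where they differ, report the measured uptake.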